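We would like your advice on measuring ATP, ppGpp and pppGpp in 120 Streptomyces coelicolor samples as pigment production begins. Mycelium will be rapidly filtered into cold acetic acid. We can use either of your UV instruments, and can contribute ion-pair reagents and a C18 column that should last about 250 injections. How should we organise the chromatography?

Most people would worry first about nucleotide turnover during harvest, but rapid filtration into cold acid already addresses that.

What concerns us is passing so much crude material over one surface. Traces that rinsing leaves behind can become new binding sites, so a column may fail for its stickiest analyte early in its working life.

Your vulnerable analytes are the highly phosphorylated ones. E. coli extracts can split the ppGpp peak within 30–50 injections, probably by depositing divalent metals. For Streptomyces this is only a suspicion, but measuring just the sharp portion could hide a real rise. A ppGpp standard, run initially and every ten injections, should reveal any deformation.

Use C18 for ATP, with a routine flush of 20–30 mL of 50 mM EDTA, pH 8.0, if the packing allows that pH. Start with every 20–25 injections, bracket it with 5% acetonitrile to prevent precipitation, and reload the ion-pair reagent afterwards.

Even then, ppGpp and pppGpp may be unquantifiable, so test realistically spiked extracts first. If they fail, we will run those two separately by strong anion exchange, using 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, and detection at 252 nm.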